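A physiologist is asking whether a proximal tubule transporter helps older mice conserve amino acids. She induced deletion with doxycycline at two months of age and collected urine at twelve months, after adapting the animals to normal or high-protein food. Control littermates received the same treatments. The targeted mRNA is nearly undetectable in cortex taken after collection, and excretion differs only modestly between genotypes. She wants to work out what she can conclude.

Blaming the modest difference on protein made before deletion would be a mistake, as the kinetics show.

Suppose protein P is synthesized at rate s and removed with rate constant k, which includes degradation and cell replacement. Then dP/dt = s − kP, and the starting level is s/k. If deletion reduces synthesis to a fraction f, the proportion remaining after time t is:

R = f + (1 − f) × 2^(−t/h), where h = ln(2)/k.

Transcript measurements approximate f, while the second term represents old protein. Because tubular cells persist, that term can dominate for weeks when a transporter is stable, especially in cortex. This is why recently induced mice are usually better studied at around five weeks, after a booster and with cortical protein verified.

Here, however, t is about 300 days. Even assuming a generous half-life of 30 days gives 2^(−10), or about 0.1% of the old pool. She can compare excretion between genotypes within each diet as usual. The modest difference describes long-term loss of the transporter, including any compensation that has developed.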